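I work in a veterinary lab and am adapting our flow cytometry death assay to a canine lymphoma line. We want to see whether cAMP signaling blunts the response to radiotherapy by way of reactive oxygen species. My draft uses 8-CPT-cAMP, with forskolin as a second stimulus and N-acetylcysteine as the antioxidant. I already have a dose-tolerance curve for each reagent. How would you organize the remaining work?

Begin by testing the mixtures, because single-reagent curves cannot establish their safety. Human B-cell precursor leukemia cells tolerate N-acetylcysteine or 8-CPT-cAMP, yet undergo widespread apoptosis when given both, even unirradiated. The effect seems independent of oxidant removal, but makes protection look oxidant-dependent. Whether your dog cells share it needs checking.

1. Make ascorbate your starting antioxidant, at 100 μM, one hour ahead of the stimulus.
2. Without radiation, measure 24-hour death with vehicle, stimulus, antioxidant and their mixture. If the mixture is clearly worse than either component, switch antioxidants rather than subtracting the excess.
3. Repeat this for forskolin. It lacks the lethal interaction in the human cells, but compatibility belongs to each pair.
4. Run acceptable sets with and without radiation. Express killing as 1 − (irradiated viability / matched unirradiated viability), and protection as the drop produced by the stimulus.
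5. Check oxidant suppression with CellROX Green two hours after exposure.

If oxidants and protection decline together, confirm with another compatible scavenger. Draw a separate conclusion for each stimulus.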